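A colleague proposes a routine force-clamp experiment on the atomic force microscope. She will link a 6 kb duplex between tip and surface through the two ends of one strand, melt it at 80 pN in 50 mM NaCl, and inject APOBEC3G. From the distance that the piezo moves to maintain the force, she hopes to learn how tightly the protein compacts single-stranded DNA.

Treating overstretched duplex as a single strand is customary, but it overlooks the slack complement that remains on the molecule. In optical tweezers at this force and salt, most APOBEC3G shortening depends on that complement, and a lone strand gives only about a tenth as much. The protein may couple the strands so that they share the load, although that mechanism is unproven. Pulling with a cantilever gives no reason to expect the problem to disappear.

Her attachment scheme already suits the remedy. She should clamp at 50 pN and supply T7 DNA polymerase in reaction buffer without nucleotides, letting its exonuclease strip off the unanchored strand. After washing back into 50 mM NaCl, she should verify that the molecule stretches like single-stranded DNA. She can then take a baseline at 80 pN and inject 50 nM APOBEC3G. The displacement is likely to be small, so the baseline should be long enough to reveal cantilever drift.

I recommend going ahead with the digestion added, and calculating compaction exclusively from digested molecules.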